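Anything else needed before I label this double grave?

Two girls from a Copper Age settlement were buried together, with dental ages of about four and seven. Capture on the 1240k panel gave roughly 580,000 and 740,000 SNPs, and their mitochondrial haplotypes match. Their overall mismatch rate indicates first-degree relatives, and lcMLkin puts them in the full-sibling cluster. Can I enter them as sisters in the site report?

Yes, enter them as sisters. The sibling cluster needs confirming when a pair could also be parent and child, as with two adult women, because lcMLkin can overstate their unshared DNA even at good coverage. In that situation you would examine shared segments and mismatch rates along the chromosomes before assigning generations.

Your girls both died well before puberty, so neither could have been the other's mother. Full siblings is the remaining first-degree relationship, and your estimate agrees with it. Draw them in the same generation, with the same two parents.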